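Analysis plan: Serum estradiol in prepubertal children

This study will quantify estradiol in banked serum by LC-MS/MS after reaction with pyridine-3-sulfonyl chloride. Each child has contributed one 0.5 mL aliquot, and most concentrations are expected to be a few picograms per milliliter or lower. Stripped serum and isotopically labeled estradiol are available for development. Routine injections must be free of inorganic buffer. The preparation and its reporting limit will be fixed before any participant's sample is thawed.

The base will be quinuclidine, which is expected to give as much derivative as carbonate buffer. The conventional catalyst, 4-dimethylaminopyridine (DMAP), can be expected to give less than half as much with our reagent, raising the quantification limit two- to threefold at unchanged noise. Changing to dansyl chloride would still leave DMAP about a third short. DMAP is serviceable with the activated aryl fluoride MPDNP-F, so any change of reagent will reopen the choice of base.

Because the evidence for this preference is narrow, we will verify it as follows.

1. Dried extracts of spiked serum will receive the sulfonyl chloride and quinuclidine free base in acetonitrile. The base will cover all HCl released, with one further equivalent if the reagent is supplied as its hydrochloride.
2. Initial incubations will last 15 minutes at 60 °C. These are dansylation conditions and will be treated as provisional.
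3. Base concentration and incubation time will be varied in replicate, and working conditions will be selected from the signal plateau.
4. Equal amounts of estradiol will be derivatized in carbonate buffer, since a reaction can plateau at poor conversion. Both sets will undergo the same desalting before injection.
5. Relative yield will be calculated as 100 × (product area with quinuclidine)/(product area with carbonate), with a target near 100%. Absolute areas will be used, because a co-derivatized internal standard shares any loss and conceals it in the ratio.
6. Preformed derivative will be infused after the column during injection of a reaction blank, to distinguish ion suppression from low conversion. Early-eluting base will be diverted to waste.
7. The quantification limit will be established in serum matrix, and lower results will be reported as below that limit.

Agreement with carbonate will be reported as equivalent yield only. Any claim of complete conversion will require measurement of residual estradiol.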